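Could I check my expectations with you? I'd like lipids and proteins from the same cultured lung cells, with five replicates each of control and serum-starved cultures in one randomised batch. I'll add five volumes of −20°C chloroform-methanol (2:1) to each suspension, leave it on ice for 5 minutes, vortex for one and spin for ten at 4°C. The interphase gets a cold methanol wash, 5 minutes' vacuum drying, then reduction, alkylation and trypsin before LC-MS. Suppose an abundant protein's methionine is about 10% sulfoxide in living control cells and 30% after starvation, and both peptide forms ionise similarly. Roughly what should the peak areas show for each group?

Let's follow the methionine from cell to detector and ask where its oxidation state could change. Could we lose sulfoxide? Cold chloroform-methanol rapidly denatures the methionine sulfoxide reductases, and ordinary disulfide reduction leaves sulfoxide essentially intact, so losses should be small with prompt harvesting.

Could we add some? Air, trace metals and peroxides can oxidise methionine during handling. However, our extraction is short and cold, removes most lipids and their peroxides, and ends with only brief drying. Digestion and storage might add a few percent, as a rough estimate. If 3% of the remaining methionine oxidises, we move from 10% to about 13%, and from 30% to about 32%. Even halving the gap would require oxidising half of the unmodified methionine, which is implausible here. Any oxidation in the electrospray source appears at the unmodified peptide's retention time, so we can separate it from the true sulfoxide, which usually elutes earlier.

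So, dividing the sulfoxide area by the sum of both forms, we should see roughly 10% in controls and 30% after starvation, perhaps each a few points higher. That means oxidised to unmodified peak areas near 1:9 and 3:7, with background oxidation slightly compressing the threefold rise.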